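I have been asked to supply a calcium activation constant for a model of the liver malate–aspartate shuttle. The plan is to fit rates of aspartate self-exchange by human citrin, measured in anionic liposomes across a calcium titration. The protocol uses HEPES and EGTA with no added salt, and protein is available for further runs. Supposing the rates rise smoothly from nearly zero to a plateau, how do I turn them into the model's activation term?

Before fitting anything, I need to know whether an activation term belongs in the model. This titration raises total divalent cation along with calcium. In such liposomes citrin can lose all transport on chelation and regain it with calcium, with or without its sensor. Magnesium works too. The reason is unresolved, but a fitted midpoint could describe my assay's cation requirement, and the model would then wrongly shut the shuttle down at low calcium.

So I need rates measured against a constant magnesium background.

First I will remove leftover calcium, knowing that this does not cure the problem. I can use Chelex 100 (3 g/L) on the buffers ahead of magnesium addition, give the protein 30 minutes in 50 mM each of EDTA and EGTA, and desalt it into detergent buffer with 5 mM EGTA.

Next I will reconstitute in 5 mM EGTA plus 3 mM MgCl₂. My assay medium will be 20 mM HEPES, pH 7.4, with 5 mM EGTA and free magnesium near 1.5 mM. That figure is only somewhere to begin. I will test the endpoints first, using no added calcium and 1 mM free (roughly 6 mM total), with pH matched and free magnesium equalized using a chelator calculator.

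I also want a sensor deletion at both endpoints. It may be slower, but it has to transport to count as a control. A folded calcium-site mutant comes along too, since full activity would weigh against magnesium standing in at that site.

If calcium still raises the rate, I will repeat at higher magnesium. Only a lasting response that is missing from the active deletion earns a full titration, fitted as a basal rate plus a saturating calcium-dependent increase. If magnesium gives full exchange and flattens the response, I will send no constant and tell the modellers that these data do not support the term.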